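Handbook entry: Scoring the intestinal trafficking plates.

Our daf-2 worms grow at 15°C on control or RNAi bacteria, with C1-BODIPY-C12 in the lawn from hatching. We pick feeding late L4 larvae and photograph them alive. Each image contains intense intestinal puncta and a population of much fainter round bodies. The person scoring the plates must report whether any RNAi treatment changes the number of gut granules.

1. Note the stage, because it determines the reading. Bright structures are mostly lipid droplets in newly formed daf-2 dauers. These animals are feeding L4s, so the usual assignment of intense puncta to gut granules applies.
2. Set an intensity threshold on control images that keeps the intense puncta. This leaves out droplets, which label weakly at this stage.
3. Apply that threshold to the same intestinal region in every animal, using matched exposures so that counts are comparable.
4. Report labelled gut granules per region for each treatment.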